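Dear student,

Proteins that work in complexes have densely interconnected partners, while metabolic enzymes have sparse connections. Disease genes concentrate in particular functions, so they can look unusually wired beside random genes merely because of their jobs. Controls with the same mix of functions give a fairer test.

Likewise, psychologists often score choosing the poorer of two options as exploration. After the rewards are swapped, the poorer option is the old favourite, and a creature of habit looks adventurous. Each score pays out for a trait that nobody meant to measure. Now consider your project.

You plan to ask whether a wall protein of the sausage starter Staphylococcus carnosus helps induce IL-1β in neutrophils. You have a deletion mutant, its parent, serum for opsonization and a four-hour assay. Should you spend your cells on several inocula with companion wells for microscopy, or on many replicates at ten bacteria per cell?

Here too, something incidental may feed the measurement and flatter whichever group has more of it. For gene function or habit, read readiness to be engulfed. A mutant that enters in greater numbers could seem fully active despite a real deficit, however many replicates you ran. I am extrapolating from macrophages, so treat this as something to test.

Take the first design, because equal inocula can leave unequal numbers inside. After 30 minutes, stain bacteria with one colour before permeabilizing and another afterwards, and count those bearing only the second. Measure uptake and IL-1β with and without opsonization, which can alter signalling and even reduce release. Neutrophils may also respond without ingesting anything, so invoke masking only if a deficit emerges where the strains' internal loads match.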